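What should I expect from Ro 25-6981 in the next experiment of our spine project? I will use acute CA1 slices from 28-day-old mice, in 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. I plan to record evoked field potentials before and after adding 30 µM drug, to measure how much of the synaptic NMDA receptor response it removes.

Contamination by AMPA receptors would be most people's first thought, but your NBQX deals with it. A subtler issue is that inhibition leaves a molecule present, and its untouched functions can sustain the very process being measured. That spoils spine imaging with this drug: agonist still binds GluN2B, shrinkage continues without needing ion flow, and the subunit looks dispensable unless a glutamate-site competitor such as conantokin-G is used.

For that to happen, though, the readout must depend on something the drug spares. Yours is a field potential, generated by ion flow, which is exactly what Ro 25-6981 reduces. The ordinary interpretation therefore holds.

Expect the response to fall by about half. Obtain a stable baseline, wash in the drug until the response levels off, and report the fractional decrease as the drug-sensitive component.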